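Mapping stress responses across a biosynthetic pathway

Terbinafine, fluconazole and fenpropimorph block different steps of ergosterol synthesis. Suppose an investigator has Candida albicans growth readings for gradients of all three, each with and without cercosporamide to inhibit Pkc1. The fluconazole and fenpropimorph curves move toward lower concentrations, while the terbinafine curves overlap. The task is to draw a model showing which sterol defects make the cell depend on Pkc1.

Most people would first connect Pkc1 to the two responsive drugs and give terbinafine a separate tolerance route. That branch would rest on an unsuitable reagent. Genetic impairment of Pkc1 sensitizes cells to terbinafine, yet cercosporamide can miss this dependence and reportedly even makes hypersensitive mutants resistant. An inactivating interaction is suspected but unproven. Compatibility must therefore be established drug by drug, even within one pathway.

Before drawing the model, repeat the gradients with staurosporine. Select the highest dose that alone preserves roughly 90% of growth, searching from about 5 to 1,000 ng/mL. Include weakly inhibitory antifungal concentrations, and measure OD600 after 48 hours at 30°C. Express blank-corrected values as fractions of the corresponding antifungal-free control, and compare MIC80, the lowest concentration leaving no more than 20% growth.

If the terbinafine MIC80 falls, provisionally connect all three drugs to Pkc1. Agreement between inhibitors strengthens the other two connections. The terbinafine connection needs genetic confirmation in this isolate, since staurosporine has many kinase targets.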